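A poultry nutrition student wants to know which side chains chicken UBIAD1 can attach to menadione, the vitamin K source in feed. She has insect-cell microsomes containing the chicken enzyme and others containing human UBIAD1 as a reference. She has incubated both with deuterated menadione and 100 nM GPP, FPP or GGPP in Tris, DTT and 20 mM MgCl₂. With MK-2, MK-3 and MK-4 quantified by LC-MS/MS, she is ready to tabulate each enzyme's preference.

A table drawn up now would probably understate the human enzyme's use of GGPP, and it could present a buffer effect as a species difference.

**1. Why does using the same buffer throughout fail to settle the preference?**

The same magnesium concentration treats the donors differently. With human UBIAD1 in microsomes, MK-4 formation from GGPP is greatest without added Mg²⁺ and declines as more is supplied. The GPP and FPP reactions instead increase up to 30 mM. Her 20 mM supplement, reasonable as it seems for a UbiA-family enzyme, therefore favours the shorter donors. The mechanism remains unproven.

**2. What should she do at the bench?**

She should prepare 1 mL reactions containing 100 mM Tris-HCl at pH 8.5, 1 mM DTT, 100 nM deuterated menadione, 100 nM donor and 5 µg microsomal protein. Every enzyme and donor pairing needs its own series of 0, 0.1, 1, 10 and 30 mM added MgCl₂. Mock-infected and DTT-free controls should yield little product.

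After three hours at 37 °C, she stops the reactions with ethanol, adds internal standard, extracts with hexane and quantifies the products. For GGPP, she calculates fractional loss as 1 − (rate with added Mg²⁺ / rate without). She retains magnesium only for pairings that benefit. If MK-3 rises while MK-4 falls, general enzyme damage is unlikely.

**3. What can she then claim about the chicken enzyme?**

She can claim only what its own curves support. Even for human UBIAD1, findings are mixed: purified enzyme at high GGPP can benefit from magnesium and favour neutral pH. She should therefore locate each preparation's pH optimum and repeat the titration there if it differs. Her table should show the donors both in one buffer and at their separate optima, with magnesium listed. Activity without a supplement would not prove metal independence, because microsomes retain Mg²⁺. That claim requires chelation and add-back.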